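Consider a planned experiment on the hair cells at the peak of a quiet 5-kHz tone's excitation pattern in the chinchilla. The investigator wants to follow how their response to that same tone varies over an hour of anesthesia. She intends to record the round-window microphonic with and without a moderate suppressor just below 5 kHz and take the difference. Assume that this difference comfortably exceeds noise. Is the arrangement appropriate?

The choice of suppressor follows from the region under study, because the difference, or residual, reflects function near the suppressor's place. A nearby suppressor leaves a small residual at the chinchilla round window. For general mapping of mid-frequency damage, it is therefore better to put the suppressor on the target and lower the probe by a factor of 2.1.

This investigator, however, is asking about the probe's own peak. A suppressor at 2.1 times her probe would sample the 10.5-kHz place, while lowering the probe would abandon the response she wants to follow. Her residual also clears noise, so its modest size is no obstacle.

Workable settings are a 5,000-Hz probe at 30 dB SPL and a 4,957-Hz suppressor at 55 dB SPL, from separate speakers. The probe-frequency responses are subtracted as vectors. Each condition is repeated, with half the difference between repeats serving as noise and the baseline required to exceed it by more than 6 dB. She should keep the close spacing and track that residual through the hour.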